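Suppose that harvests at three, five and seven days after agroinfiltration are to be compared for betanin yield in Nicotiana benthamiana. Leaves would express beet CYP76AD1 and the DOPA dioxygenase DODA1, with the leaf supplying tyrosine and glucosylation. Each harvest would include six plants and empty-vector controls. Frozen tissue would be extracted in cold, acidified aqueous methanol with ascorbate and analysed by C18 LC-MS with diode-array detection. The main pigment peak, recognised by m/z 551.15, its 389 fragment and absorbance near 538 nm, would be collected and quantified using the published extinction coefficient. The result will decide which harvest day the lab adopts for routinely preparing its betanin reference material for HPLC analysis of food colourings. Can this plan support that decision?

To choose a harvest day, you need both a fair comparison of yields and confidence that the pigment is betanin. Six plants per harvest let you judge differences against plant variation, empty-vector controls reveal leaf background, and cold extraction with ascorbate limits degradation. An error in the extinction coefficient would scale all harvests equally, provided the peak is always the same compound.

Its identity is less secure. Your two enzymes provide the route to betanidin, but the position of the glucose is left to the leaf's glucosyltransferases. Betanin is specifically the 5-O-glucoside. The 6-O-glucoside, gomphrenin I, also gives m/z 551 and a 389 fragment, and absorbs at a very similar wavelength. Isobetanin, the C15 epimer, meets your criteria too. Those measurements therefore establish a betanidin hexoside without saying which one.

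C18 chromatography can separate these isomers, but nothing in the plan identifies betanin's retention time, and the empty-vector leaves will have no pigment to compare. Betanin may well be the main product, but being the largest peak does not prove it. If the isomer proportions change with time, you could choose the wrong day. If another isomer dominates throughout, you could rank the days consistently and still prepare a reference that misassigns peaks in your food analyses.

Red beet extract offers an inexpensive comparison, since it contains predominantly betanin with some isobetanin.

The plan can support the decision once that identification is added. Run beet extract alongside the collected pigment from each harvest and co-inject the two, using a gradient that clearly resolves betanin from isobetanin. Then choose the day on the yield of the peak that coelutes with beet betanin, adopting none if no peak matches.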